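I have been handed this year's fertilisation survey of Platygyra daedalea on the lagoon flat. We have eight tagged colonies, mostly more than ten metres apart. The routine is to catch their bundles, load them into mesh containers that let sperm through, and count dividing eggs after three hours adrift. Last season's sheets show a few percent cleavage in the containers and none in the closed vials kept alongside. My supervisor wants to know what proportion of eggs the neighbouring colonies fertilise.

My first thought was to subtract the vials, but every bundle brings its parent's sperm, and Platygyra can self. Outside sperm may never arrive, so those few percent could all be selfing. Blank vials cannot exclude that, since colonies may differ in self-compatibility and the barrier seems to weaken as gametes age. Above all, I need larval genotypes.

I will keep each colony's eggs apart, take tissue from all donors and gravid neighbours, and log spawning nights and times to identify plausible mates. Each container gets a sealed control from the same colony, plus washed, sperm-free eggs to check for parthenogenesis.

I will record cleavage stages at about three and six hours. First cleavage takes one to two hours, so a two-cell embryo at six hours was fertilised at four to five. If it was already isolated from outside sperm, that suggests selfing. Evidence for the delay is slim, and the second count will show whether it happens here.

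I must isolate embryos by the four-cell stage, before they fragment easily, and rear them for about 36 hours. Then I will genotype larvae and adults at several hundred filtered SNPs. I will compare CERVUS with COLONY, permitting selfing, listing each mother as a possible father, and allowing for genotyping error and unsampled fathers. Known crosses will validate the assignments.

Selfed larvae should carry only maternal alleles and keep about half their mother's heterozygous loci. Clones keep nearly all, and outcrossed larvae carry alleles she lacks. Sperm-triggered meiotic parthenogenesis will remain hard to exclude.

My reported figure will be total fertilisation multiplied by the outcrossed fraction. If none of n larvae is outcrossed, that fraction's 95% upper limit is roughly 3/n, which is optimistic with so few mothers. Should genotyping fail, I will give total fertilisation as an upper bound and say that it could all be selfing.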